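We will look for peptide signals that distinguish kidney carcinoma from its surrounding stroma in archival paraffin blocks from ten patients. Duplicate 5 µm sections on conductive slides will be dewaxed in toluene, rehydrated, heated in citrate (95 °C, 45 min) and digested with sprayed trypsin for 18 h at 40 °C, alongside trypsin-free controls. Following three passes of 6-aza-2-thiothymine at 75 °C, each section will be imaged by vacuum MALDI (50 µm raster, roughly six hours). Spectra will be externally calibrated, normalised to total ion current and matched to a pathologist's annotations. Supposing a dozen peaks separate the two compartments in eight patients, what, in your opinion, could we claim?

The matrix, 6-aza-2-thiothymine (ATT), must sit in vacuum for about six hours. If it sublimed appreciably, later pixels would give weaker peptide signals, and acquisition order could masquerade as anatomy. For that to explain your result, the loss would have to be substantial, alter relative peak intensities enough to survive normalisation, and follow the tumour and stroma boundaries in eight different patients.

That combination is very unlikely. ATT is a polar, strongly hydrogen-bonded solid with a high melting point, and it should last through a run of this length far better than volatile matrices such as dihydroxyacetophenone. The 75 °C step applies only during deposition. Any modest loss would produce a gradual trend along the raster, much of which normalisation to total ion current would remove. Carcinoma and stroma, meanwhile, meet at irregular boundaries, where neighbouring pixels are acquired seconds to minutes apart. I would keep the protocol as it stands.

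You could claim that MALDI imaging of these archival sections detects a dozen signals whose relative intensities distinguish pathologist-annotated carcinoma from surrounding stroma in eight of ten patients. Peaks that are absent from the trypsin-free controls can reasonably be described as tryptic peptide signals, and agreement between duplicate sections would support their technical reproducibility. Because each comparison is made within a section, both compartments share the same block age and processing history.

Report each peak's m/z, direction and size of change for every patient, including the two without separation, and treat the patient as the unit of replication. Count an isotope cluster as one signal. The result would be a candidate peptide signature of the two compartments. Naming the parent proteins would be the next step, using tandem mass spectrometry, and a diagnostic claim would follow only from testing the signature in new patients.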